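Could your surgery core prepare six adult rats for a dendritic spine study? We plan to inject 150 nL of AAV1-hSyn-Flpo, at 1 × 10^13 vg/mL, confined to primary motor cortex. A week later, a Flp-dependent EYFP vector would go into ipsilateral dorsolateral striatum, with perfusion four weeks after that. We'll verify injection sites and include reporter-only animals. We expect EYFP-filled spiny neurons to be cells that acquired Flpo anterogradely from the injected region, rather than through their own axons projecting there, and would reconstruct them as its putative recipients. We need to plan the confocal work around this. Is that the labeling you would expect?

AAV1 at this titer can pass anterogradely to postsynaptic cells, and a recombinase makes that small transfer visible. It also travels retrogradely, which confounds reciprocal pathways. Striatal spiny neurons, however, project to the pallidum and nigra rather than motor cortex, so uptake through their own axons is not a credible route here.

Could Flpo reach them directly? In an adult rat, 150 nL confined to cortex is separated from striatum by white matter, and you are checking the sites. The second needle might pass through cortex, but a week later I'd expect little free virus for it to drag down. Expression without Flp is another possibility, which your reporter-only animals address.

The reporter vector can also enter axon terminals, to a degree that depends on its capsid. If it travels back to motor cortex, it will meet abundant Flpo and fill corticostriatal neurons, including their axons in your imaging field. Reporter-only animals would not show that. Still, those cell bodies and spiny dendrites remain in cortex, so this would add fine fluorescent fibers without creating false striatal recipients. Tracing each dendrite from its soma, as you would for reconstruction anyway, should separate them.

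That leaves yield and brightness. Transfer is inefficient, so I'd expect only a fraction of the true recipients to label, and unlabeled neighbors cannot be assumed unconnected. Once recombination occurs, though, EYFP expression runs from the reporter's own promoter, so scarce Flpo need not mean dim cells. Four weeks is a reasonable filling time, and sparse labeling helps with spine imaging.

Yes, I'd expect scattered filled spiny neurons where the motor cortex projection overlaps the reporter injection, possibly among labeled cortical axons. I'm confident about the direction of transfer, less so about cell numbers, and would proceed with the six rats and confocal work as planned.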